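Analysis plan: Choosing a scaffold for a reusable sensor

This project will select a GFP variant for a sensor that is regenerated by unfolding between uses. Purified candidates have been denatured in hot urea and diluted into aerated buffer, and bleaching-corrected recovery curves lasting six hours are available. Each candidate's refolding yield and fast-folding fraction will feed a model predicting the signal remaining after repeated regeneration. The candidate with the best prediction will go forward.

Model inputs will first be checked for chromophore maturation. Previously dark, immature protein can apparently supply 10–20% of recovery. Counting that gain as repeatable refolding would compound the error over every cycle and could change the winner.

Each curve will be fitted to F = Σ Ai[1 − exp(−ki·t)] with three free rates, retaining the slowest, k3, only where supported. Every candidate will also be denatured with 5 mM dithionite and diluted into the same buffer without reductant. A single exponential fitted over about five half-times will give its reoxidation rate, kmat.

Where k3 and kmat agree within uncertainty, the model will receive A1/(A1 + A2) as the fast fraction, and A1 + A2 divided by the undenatured signal as the yield. A3 will be reported separately. Disagreement will prompt tests for aggregation or trapped intermediates. Where kmat approaches k2, we will fix k3 at kmat and treat that ranking as provisional.

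Because matching rates are indirect evidence, we will check that oxygen removal suppresses the chosen candidate's third phase.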